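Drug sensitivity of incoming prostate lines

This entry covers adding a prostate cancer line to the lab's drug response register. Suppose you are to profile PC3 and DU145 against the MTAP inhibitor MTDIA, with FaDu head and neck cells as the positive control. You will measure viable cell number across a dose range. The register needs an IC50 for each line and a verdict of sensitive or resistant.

Book 12 days of treatment. With added methylthioadenosine (MTA), PC3 and DU145 look resistant at four to six days but respond at nanomolar doses by day 12. Expect the IC50 to fall more than a thousandfold between days 4 and 12.

1. Seed 125,000 cells per well in six-well plates, in triplicate. Use 2 mL RPMI with 10% fetal bovine serum and 1% penicillin-streptomycin, so that all wells start alike.

2. After 24 hours, add vehicle or MTDIA from 1 nM to 1 mM. This wide range accommodates the large shift in potency over time.

3. Set up the series both with and without 20 µM MTA, including MTA-only wells. Without this MTAP substrate, the cultures remain insensitive even at day 12. The MTA-only wells separate the inhibitor's effect from that of the supplement.

4. Renew medium and compounds every 48 hours to maintain nutrients and exposure.

5. Every 96 hours, trypsinize and count about 2% of the cells by trypan blue exclusion. Replate the rest into a larger vessel so that they have room to keep growing.

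6. Continue after FaDu responds, which it does within six days with MTA. That result confirms active drug and does not set the time needed by other lines. Continue past a negative day 8 as well, since it can miss a sensitive line.

7. Do not shorten the schedule on the strength of an MTAP blot. The protein rises early in treated prostate cells, but compensation is only one possible cause of the delay, alongside slower division and larger polyamine reserves. The longer assay works in each case.

8. Calculate absolute IC50s for days 4, 8 and 12, as the dose that halves the count relative to the matching inhibitor-free control. Label each with its duration and MTA concentration, because the value depends on both.

9. Base the register's verdict on day 12 with MTA. Enter a line as sensitive if the combination leaves clearly fewer cells than MTA alone.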